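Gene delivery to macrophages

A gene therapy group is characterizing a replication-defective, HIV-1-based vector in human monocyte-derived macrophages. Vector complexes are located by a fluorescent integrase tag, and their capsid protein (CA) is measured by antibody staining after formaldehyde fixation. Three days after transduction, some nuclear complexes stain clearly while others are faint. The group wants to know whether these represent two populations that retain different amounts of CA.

Visible nuclear CA is not necessarily all the CA present. The host protein CPSF6 covers nuclear capsids, so a faint complex may simply be inaccessible to antibody.

Unmasking must be validated for each cell type. HeLa-derived cells need either the competitor PF74 or methanol extraction, whereas SupT1 and primary CD4+ T cells require the two together. For macrophages, test four conditions: DMSO alone, PF74 alone, DMSO followed by methanol, and PF74 followed by methanol. Begin with 15 µM PF74 on live cells for 1 hour. Apply ice-cold methanol for 10 minutes after formaldehyde fixation, then wash, block and stain.

Verify that the tag survives, that CPSF6 leaves the spots and that extranuclear CA is unchanged. Judge success by CA intensity within integrase-defined spots, since CPSF6 loss alone does not prove access.

Adopt the briefest exposure that works, because PF74 can open capsids, uncover their DNA and dislodge complexes from nuclear speckles. Assess those properties without the drug. Whether it also eliminates spots is disputed, so check nuclear counts against the DMSO control.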